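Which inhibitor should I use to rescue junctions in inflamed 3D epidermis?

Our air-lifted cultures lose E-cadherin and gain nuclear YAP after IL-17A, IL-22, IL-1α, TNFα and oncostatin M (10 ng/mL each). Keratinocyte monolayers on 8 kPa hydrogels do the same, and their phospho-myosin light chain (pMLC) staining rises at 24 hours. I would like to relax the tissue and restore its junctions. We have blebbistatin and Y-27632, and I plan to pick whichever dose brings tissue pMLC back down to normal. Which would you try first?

Best answer: Hold off on that dosing rule, because your inflamed tissue probably has less pMLC than normal already. This cocktail raises the signal in monolayers, including those on soft gels, but can lower it in stratified epidermis by 24 hours. Junction loss and nuclear YAP accompany either outcome. One unproven explanation is that inflammation enlarges the matrix adhesions monolayers pull on while weakening the junctions that upper tissue layers need.

I would choose the compound this way.

1. Establish where the signal sits in untreated tissue. Ser19 pMLC is usually cytoplasmic and mainly basal, whereas Thr18/Ser19 pMLC rings spinous and granular cells. Expect cytokines to dim both and break the rings.
2. For each form, calculate (treated mean − background)/(control mean − background) across the epidermis. Then examine individual layers and border continuity. Size the drug experiment from independent tissue pilots.
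3. If staining drops, verify stimulation through IL-8, CCL20 or IL-36γ induction and a pMLC rise in monolayers treated alongside.
4. Define rescue by E-cadherin and β-catenin protein at borders, since transcripts may stay flat. Include 48 hours, when protein loss is clear, and follow differentiation with keratin 10.
5. Score YAP as its own endpoint, dividing nuclear by adjacent cytoplasmic mean intensity after subtracting background from each.
6. Test every inhibitor with and without cytokines. Both of your compounds disrupt junctions and increase nuclear YAP by themselves in monolayers. Add the ROCK2 inhibitor KD025 at 20 μM, which can protect junctions and limit nuclear YAP without appreciably shifting diphosphorylated MLC in inflamed tissue. Your original rule could have rejected it.

KD025 may have off-target effects, and staining does not measure tension. Support for the tissue decrease is also limited mostly to one cell line, so let your own pilot settle the direction.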